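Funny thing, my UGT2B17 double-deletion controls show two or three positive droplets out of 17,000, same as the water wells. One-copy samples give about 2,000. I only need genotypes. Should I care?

No, not for genotyping. Two or three droplets is about 0.1% of your one-copy signal, and matching the water wells means it's assay background, probably stray droplets or a trace of contamination. Cross-reaction with UGT2B15 would show up in the deletion controls but not in water.

Call genotypes from the ratio of UGT2B17 concentration to a two-copy reference, expecting about 0, 0.5 and 1. Reasonable starting windows are below 0.1 copies for a double deletion, 0.8 to 1.2 for one copy and 1.7 to 2.3 for two, with anything outside them repeated. Require at least 10,000 accepted droplets and a few hundred reference positives, so that a failed or nearly empty well can't pass as a deletion. If you aren't already running the reference in the same well, that is the one thing I'd add.

Keep a water well and a deletion control on each plate, and leave the threshold between the main clusters without nudging it to hide the strays. If the blanks ever climb into the tens of droplets, or creep up run after run, switch to fresh water and assay aliquots and clean the setup area. Otherwise, carry on and call those controls zero copies.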